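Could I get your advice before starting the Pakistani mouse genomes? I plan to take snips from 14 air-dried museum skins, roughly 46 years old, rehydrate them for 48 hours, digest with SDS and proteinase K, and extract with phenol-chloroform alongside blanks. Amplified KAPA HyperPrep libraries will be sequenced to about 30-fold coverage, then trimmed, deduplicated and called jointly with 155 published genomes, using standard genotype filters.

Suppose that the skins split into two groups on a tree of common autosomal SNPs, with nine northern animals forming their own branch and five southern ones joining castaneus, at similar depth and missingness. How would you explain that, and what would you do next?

With old skins, I would first consider cytosine deamination, which makes C read as T. To create this split, it would have to produce the same false alleles in nine animals while sparing five. Damage after 46 dry years is usually modest and scattered, mostly near read ends, so it should rarely change common SNP genotypes at about 30-fold coverage. The southern skins also join castaneus despite similar storage, depth and missingness. A transversion-only tree is a cheap confirmation.

The more serious question is what the branch represents. Admixed animals can form their own cluster, as can close relatives, so a tree alone cannot establish a new subspecies.

I would read the split as real geographic structure, with castaneus in the south and a differentiated northern population that may be a distinct lineage. Next, remove close kin, run PCA and ancestry analyses, and use f3 and D statistics to test for mixture among castaneus, musculus and domesticus. Then compare absolute divergence, heterozygosity and private variation using all callable sites, since common SNPs omit much lineage-specific variation. Deep divergence across the genome that mixture cannot explain would support a separate northern lineage.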